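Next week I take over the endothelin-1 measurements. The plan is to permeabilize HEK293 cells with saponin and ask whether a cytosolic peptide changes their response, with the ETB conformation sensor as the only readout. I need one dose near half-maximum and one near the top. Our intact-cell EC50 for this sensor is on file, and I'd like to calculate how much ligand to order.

The question is whether an intact-cell number still applies once the cells are open. Where I know it can fail is at the prostanoid receptors EP4, EP2, TP and DP2. In HEK293-derived cells, permeabilizing or fragmenting the membrane can cost them roughly 5- to 30-fold in agonist potency. Labs don't all find the same thing, so with one of those I'd check for myself, dividing the response at ten times the intact-cell EC50 by the saturated response in both preparations. A responsive sample that fell short would need its own curve.

My receptor is ETB, which is outside that family, and its sensor's EC50 carries over to permeabilized cells. ETB does gain potency after permeabilization when the readout is G protein activation, but I'm measuring only receptor conformation.

That leaves no reason to raise the doses or buy extra ligand. I'll use the EC50 on file for the middle dose and ten times that for the high one, include the usual vehicle and no-peptide controls, and order on that basis.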